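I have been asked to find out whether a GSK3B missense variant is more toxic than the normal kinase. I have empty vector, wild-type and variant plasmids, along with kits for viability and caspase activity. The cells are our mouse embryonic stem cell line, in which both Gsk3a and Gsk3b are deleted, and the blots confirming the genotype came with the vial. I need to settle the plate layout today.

Could anything in these cells make the wild type a misleading reference? That can happen when a line lacks the protein under study but expresses a paralog that does the same job. Added wild type may then push their combined activity high enough to kill cells, so a harmful variant looks no worse. In such a line, I would run every construct with and without paralog knockdown.

Here, though, the relevant paralog is GSK3 alpha, and its gene is already deleted. There is nothing to deplete, so an siRNA arm would only add work and transfection stress. The ordinary comparison is the right one.

I will transfect the three plasmids, measure viability and caspase activity, and blot parallel wells to check that the two proteins are expressed equally. I will divide each readout by the empty-vector value and compare variant with wild type across independent experiments. If both are toxic, I will titrate expression before interpreting that. Any difference will still need confirming at endogenous levels.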